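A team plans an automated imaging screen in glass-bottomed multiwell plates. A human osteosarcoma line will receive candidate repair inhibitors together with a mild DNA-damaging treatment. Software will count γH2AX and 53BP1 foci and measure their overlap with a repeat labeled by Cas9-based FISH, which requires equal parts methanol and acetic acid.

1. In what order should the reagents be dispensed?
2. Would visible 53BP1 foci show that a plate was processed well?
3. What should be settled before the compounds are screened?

1. Finish both antibody incubations before any acid reaches the wells. Fix with prechilled 100% methanol for 5 minutes at −20°C and wash three times with PBS. Block in 1% BSA for 1 hour at 37°C. Incubate with primaries overnight at 4°C, wash, and apply fluorescent secondaries, such as Alexa Fluor 488 and 555, for 1 hour at room temperature. Wash again, then add fresh, ice-cold 1:1 methanol:glacial acetic acid for 20 minutes at −20°C. Wash three times with PBS and carry out FISH. The completed stain should survive without a crosslinker.

2. They would not. If the acid is dispensed first, expect nearly all γH2AX foci to vanish at this level of damage, most likely through histones being washed out of the chromatin. Foci of 53BP1 become sparser and dimmer but can still be seen. A plate could therefore pass inspection while its histone channel misses most of the damage.

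3. The team needs its own validation plate, because findings are not uniform across laboratories. It should compare counts and contrast under methanol alone, acid before staining and acid after staining. Each condition needs untreated wells and wells given 1–10 μM etoposide for 2 hours. Foci should be counted again after FISH. If neither order retains them, a different antibody or a light crosslink after staining might help, provided FISH still works.

Even with staining first, damaged cells are likely to show lower contrast, at worst about a third of the methanol value, and roughly a quarter less γH2AX–53BP1 colocalization. Counts should be broadly similar, though 53BP1 counts can rise in heavily damaged wells. The software's thresholds must therefore be set on wells that have been through every step. Once the validation plate passes, the team should run all compounds and controls with antibodies first and compare only wells processed that way.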